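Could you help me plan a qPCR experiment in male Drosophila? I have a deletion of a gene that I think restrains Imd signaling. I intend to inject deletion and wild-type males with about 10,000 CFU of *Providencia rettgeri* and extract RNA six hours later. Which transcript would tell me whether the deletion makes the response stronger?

Most people would try Diptericin first, but in females at this dose and time, Diptericins miss loss of the Imd regulators Pirk or Pickle, while *Attacin D* (*AttD*) reveals it. That advantage isn't established in males, but *AttD* is cheap to add, so measure it alongside *DiptA* and *DiptB*. Results differ between labs, so infect *pirk* mutant males as a check. Judge your deletion by whichever transcripts rise above infected wild type in that control. If none does, change the time, dose or transcript before accepting a negative result.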